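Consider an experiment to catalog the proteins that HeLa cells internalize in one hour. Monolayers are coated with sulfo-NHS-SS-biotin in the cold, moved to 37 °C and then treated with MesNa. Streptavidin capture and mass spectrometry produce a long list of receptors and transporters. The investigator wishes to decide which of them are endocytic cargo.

Each signal arises from two pools: molecules sheltered inside the cell and surface molecules whose biotin escaped reduction. Detection alone therefore cannot establish entry.

Measure both by staining fixed, permeabilized cells with fluorescent streptavidin, taking unstripped cells as the total. Never-warmed, stripped cells give the residual r. Warmed, stripped cells, less that background, give uptake f. Contamination equals r(1 − f) / [f + r(1 − f)], so slowly internalized proteins suffer most. HeLa residuals range from below 0.1% to roughly 2% depending on the laboratory, which makes borrowed values unsafe.

When contamination matters, incubate stripped, quenched, intact cells for 30 minutes at 0–4 °C with 25–50 µg/mL free streptavidin in PBS containing 1% BSA. Wash about five times before lysis, or leftover streptavidin will occupy the cargo's biotin. Carry a never-warmed control through every step, subtract it peptide by peptide, and distrust proteins near its level.

The block has little independent validation. Confirm that it removes control staining while sparing intracellular staining.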